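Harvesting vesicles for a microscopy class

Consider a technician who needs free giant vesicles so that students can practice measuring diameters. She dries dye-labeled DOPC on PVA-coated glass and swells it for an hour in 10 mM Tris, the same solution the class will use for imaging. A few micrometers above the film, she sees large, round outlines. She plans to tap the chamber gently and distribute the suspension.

Her plan is sound. Tapping causes trouble near physiological salt, around 150 mM NaCl, where vesicles grow as crowded hemispheres attached to the film and come away in clusters. Such preparations need sparse lipid and gentle pipetting. Her buffer, however, is only 10 mM Tris, in which DOPC forms separate, closed spheres that are readily released. She should tap gently as intended, then transfer the suspension with a cut tip to chambers pretreated for five minutes with 3 mg/ml beta-casein to prevent bursting. The students can then measure the vesicles.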